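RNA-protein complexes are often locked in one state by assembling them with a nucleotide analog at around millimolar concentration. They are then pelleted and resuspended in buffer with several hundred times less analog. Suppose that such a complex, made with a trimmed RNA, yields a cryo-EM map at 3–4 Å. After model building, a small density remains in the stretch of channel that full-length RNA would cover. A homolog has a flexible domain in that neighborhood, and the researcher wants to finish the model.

**1. Why is the final buffer a poor guide to the candidates?**

It omits the sample's history. The real concentration is roughly C_buffer + f × C_assembly, where f is the carried-over fraction of the final volume. At a nominal 500-fold dilution, 1% carryover raises the level sixfold. Bound molecules may also leave slowly, so a guessed affinity excludes nothing.

**2. Which candidate comes first, and how is it tested?**

The analog does, provided the density is isolated and matches a nucleotide elsewhere in the map in size. Trimming the RNA exposed surfaces suited to bases and phosphates. Fit the analog, then other additives and ions, refining against one half-map and validating against the other. Protein or RNA comes first when density is domain-sized or connected to a chain.

**3. What does a good fit justify?**

It justifies reporting a probable reconstitution artifact consistent with the analog, along with the assembly concentration. It supports no mechanism. Such retention is poorly documented, so check it by leaving out or swapping the reagent.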